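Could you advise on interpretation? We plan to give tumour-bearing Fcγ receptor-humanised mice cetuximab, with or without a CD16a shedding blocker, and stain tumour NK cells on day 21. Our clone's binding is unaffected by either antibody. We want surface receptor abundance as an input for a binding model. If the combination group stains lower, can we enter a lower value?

Yes, although this resembles a risky inference. A surface level combines supply with every route of loss, so it misleads when used to isolate one route. Tumour NK cells can show less CD16a despite effective blockade, probably because other processes regulate it there. Anyone trying to prove blockade should use blood NK cells, where the blocker prevents cetuximab-induced loss.

Your model, however, needs the abundance itself. Those other processes may well operate, but a receptor that was internalised or never made is just as absent from the surface as one that was cleaved. Stain the tumour cells as planned, enter the measured values, and report lower surface CD16a under the combination.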